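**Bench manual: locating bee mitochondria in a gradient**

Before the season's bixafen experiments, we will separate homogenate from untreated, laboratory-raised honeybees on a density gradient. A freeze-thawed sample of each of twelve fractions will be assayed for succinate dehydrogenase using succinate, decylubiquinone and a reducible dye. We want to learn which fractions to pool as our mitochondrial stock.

The customary assay supplies decylubiquinone, whose drawback is that it changes bixafen's measured potency in thawed honeybee mitochondria. These fractions contain no bixafen and are being scored only for activity, so the customary assay is correct.

1. Give every well equal decylubiquinone, so that all fractions have the same acceptor supply.
2. Measure early, linear dye reduction, because that rate tracks enzyme content.
3. Subtract wells containing malonate, which blocks the enzyme and reveals background.
4. Pool the fractions forming the activity peak, since they hold the mitochondria.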